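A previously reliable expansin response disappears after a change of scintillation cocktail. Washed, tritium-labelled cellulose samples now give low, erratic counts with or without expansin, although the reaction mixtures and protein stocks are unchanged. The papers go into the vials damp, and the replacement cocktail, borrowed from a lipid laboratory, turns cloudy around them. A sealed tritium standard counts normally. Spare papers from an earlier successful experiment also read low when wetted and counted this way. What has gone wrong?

The borrowed cocktail is almost certainly meant for nonaqueous samples and cannot take up the water in your papers. The cloudiness is water separating out. Tritium's beta particles travel only about a micrometre, so water around the fibres keeps them from reaching the scintillant. Your earlier papers reading low places the fault at counting, and the sealed standard only shows that the counter works.

Go back to the original cocktail, or use one rated for aqueous samples, staying within its stated water capacity. Alternatively, dry the papers thoroughly, for example at 50 to 60°C to constant weight, before adding the borrowed one. To confirm, count matched spare papers damp in the original, damp in the borrowed and dry in the borrowed cocktail. Only the damp, borrowed combination should be low and erratic, although the other two may differ in efficiency.

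Keep the affected papers, because the label should still be bound. Drain them, rinse with ethanol, dry and recount in fresh cocktail, collecting the rinses as radioactive waste. Don't try to rescue the existing numbers with quench correction, which cannot account for absorption within wet paper.

For future runs, keep moisture, cocktail volume and paper position consistent, and leave the vials in the dark for a few hours before counting. The expansin response should reappear once counting is fixed.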